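A cytometrist's control tube is meant to show where negative ends and positive begins. Usually you leave out the antibodies in question. But older mouse marrow cultures contain mast cells, which grab antibodies nonspecifically, probably through their granules. The tube misses this, and mast cells get counted as other lineages.

Now take a malaria parasite. You fuse a candidate activating domain to the DNA-binding protein TetR, and a reporter lights up. A drug releases the fusion from DNA, and the light fades. Yet TetR alone can drive that reporter. Both controls remove an entire reagent, so its ordinary effects pass for specific ones.

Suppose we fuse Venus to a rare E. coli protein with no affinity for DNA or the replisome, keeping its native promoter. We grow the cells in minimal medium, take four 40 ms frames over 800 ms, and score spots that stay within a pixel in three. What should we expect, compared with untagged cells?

You might say nothing in either, since free molecules blur. But again our control lacks the entire reagent. Venus stands where the sticky antibody and TetR stood, and its own contribution would be read as binding.

The analogy can't give you the size. As it happens, Venus alone can produce immobile foci in about 30% of cells, against under 1% untagged. They can look fork-like too, since midcell and quarter-cell windows cover most of the nucleoid. Other labs' findings are mixed, so check on your microscope.

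Express Venus alone from the same transcription and translation signals, and count only an excess over it as evidence of binding. Then test replication dependence in washed stationary-phase cells, and find your detection limit with three-copy DnaX and single-copy HolA.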